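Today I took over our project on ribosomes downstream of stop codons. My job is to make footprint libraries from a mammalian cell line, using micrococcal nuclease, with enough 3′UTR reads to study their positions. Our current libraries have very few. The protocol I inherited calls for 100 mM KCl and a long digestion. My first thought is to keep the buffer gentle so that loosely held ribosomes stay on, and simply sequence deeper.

On reflection, digestion is the likelier threat. These footprints withstand salt but are chewed away sooner than coding ones, and low salt with long digestion favors losing them. I should count salt among my digestion settings.

I'll try 350 mM KCl with 5 mM each of magnesium and calcium, using about 100 units for 40–60 minutes at room temperature. Not every lab sees this effect, so I'll test several enzyme doses at both salts on one lysate and compare 3′UTR reads over all mRNA reads. Recovering more won't prove they're translated.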